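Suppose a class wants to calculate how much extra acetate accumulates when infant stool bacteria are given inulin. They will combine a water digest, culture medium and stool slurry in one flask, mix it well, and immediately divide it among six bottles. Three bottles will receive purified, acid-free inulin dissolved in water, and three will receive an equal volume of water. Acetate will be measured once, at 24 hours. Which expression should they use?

Write each final concentration as S + N, where S is starting acetate and N is net production. Subtracting the control gives

[S(inulin) − S(control)] + [N(inulin) − N(control)].

With digested food powders, the first bracket often differs from zero, so each vessel needs a baseline measurement. Here, every bottle is filled from one mixture and the inulin adds no acid, making that bracket zero. Only the second bracket remains, which is exactly what the class wants. They should subtract mean control acetate from mean inulin acetate at 24 hours and report extra net production.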